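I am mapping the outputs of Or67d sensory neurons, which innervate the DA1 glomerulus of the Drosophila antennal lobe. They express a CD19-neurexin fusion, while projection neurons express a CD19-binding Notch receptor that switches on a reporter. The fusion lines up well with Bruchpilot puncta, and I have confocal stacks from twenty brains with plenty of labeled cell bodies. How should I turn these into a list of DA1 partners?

First find out where those cells send their dendrites. Neurexin fusions can label projection neurons of other glomeruli even when Bruchpilot overlap looks excellent, probably because ligand remaining on axon shafts signals at nonsynaptic contacts.

1. Add synaptobrevin and syndecan ligands, the best starting points for glomerulus-specific labeling. Put CD19's extracellular domain after synaptobrevin's transmembrane segment or at syndecan's amino terminus.
2. Use a receptor bearing neuroligin's intracellular domain, expressed in projection neurons across many glomeruli, with a membrane-bound reporter.
3. For each ligand, count labeled uniglomerular neurons with dendrites outside DA1. Reject it if this exceeds the count in driverless flies. Score multiglomerular cells separately.
4. Compare labeled DA1 neurons with their known number, and stain for tagged receptor before trusting an absence.
5. Try one and two ligand copies, repeating the wrong-glomerulus count at each dose.

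Report the fraction of lobes showing each partner with each passing ligand. Labs have had mixed results, so confirm specificity in your own stocks. New partners remain candidates until electron microscopy or paired recordings support them.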